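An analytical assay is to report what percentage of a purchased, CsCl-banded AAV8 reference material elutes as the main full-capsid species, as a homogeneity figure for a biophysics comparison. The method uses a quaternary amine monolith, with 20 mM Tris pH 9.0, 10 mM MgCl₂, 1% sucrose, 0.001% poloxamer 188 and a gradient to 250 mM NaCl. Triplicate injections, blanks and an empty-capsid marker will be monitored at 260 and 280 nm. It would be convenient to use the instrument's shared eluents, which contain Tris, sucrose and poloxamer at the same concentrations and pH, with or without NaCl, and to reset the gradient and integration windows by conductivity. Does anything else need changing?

The shared eluents match the method in buffer, pH, sucrose and surfactant, so protection against adsorption and the charge set by pH should carry over. As described, though, they lack the 10 mM MgCl₂. That removes about 30 mM of ionic strength, and if magnesium chloride were only background salt, resetting the gradient by conductivity would largely compensate.

Magnesium can do more than that. A divalent cation can associate with the capsid surface and alter its effective charge, stability and interaction with a quaternary amine, and it need not affect empty, full and variant particles equally. Sodium chloride at the same conductivity does not reproduce those effects. Without magnesium, empty and full capsids may overlap differently, or full capsids may spread into shoulders or later peaks. Your result is the fraction of area assigned to one peak, so either change feeds straight into it. Merged species would overstate homogeneity, while splitting induced by the buffer would understate it.

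The planned controls would not settle which had happened. Triplicates would repeat the same bias, and blanks only reveal background and carryover. The empty marker locates empty capsids but says little about how full ones behave. The 260/280 ratio could show that an extra peak contains DNA, but not whether that species existed in the vial or arose during the run. Nor does CsCl banding guarantee a single peak, since it selects by density rather than surface charge. A distorted profile could therefore pass as a real property of the purchased material.

The size of any shift is uncertain, but demonstrating equivalence would cost more time and reference material than preparing two bottles. Make dedicated eluents with 10 mM MgCl₂ in both the low-salt and high-salt buffers, and run the original gradient.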